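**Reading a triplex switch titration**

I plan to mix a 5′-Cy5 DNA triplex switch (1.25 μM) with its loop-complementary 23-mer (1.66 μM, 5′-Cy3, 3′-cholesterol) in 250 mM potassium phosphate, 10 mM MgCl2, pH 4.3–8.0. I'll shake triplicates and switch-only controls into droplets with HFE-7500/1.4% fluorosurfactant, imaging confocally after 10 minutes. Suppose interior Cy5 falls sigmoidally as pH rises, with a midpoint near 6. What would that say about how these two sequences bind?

I would expect cholesterol to anchor the 23-mer at the droplet surface, so falling interior Cy5 suggests that the switch is recruited as its triplex opens. Could pH-dependent brightness or surfactant adsorption mimic that? Cy5 is largely pH-insensitive here, and flat switch-only controls plus a growing rim would settle both.

What bothers me more is treating the dyes as spectators. That works for ordinary stable duplexes, whose binding energy dwarfs a dye's contribution. This switch is deliberately balanced between competing structures. Cy3 can stack on the short strand's bases and alter their availability, while Cy5 can stabilise either switch state. Dye–base interactions can be worth roughly 1 kcal/mol, and 1.4 kcal/mol changes an equilibrium tenfold. That could shift my midpoint by tenths of a pH unit, approaching a whole unit if the transition is weakly cooperative. My switch-only controls cannot reveal this.

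I would conclude that these labelled, anchored constructs associate more as pH rises, with half-maximal recruitment near pH 6 at ten minutes. I could not assign that midpoint to the sequences themselves. I would repeat with a Cy3-free cholesterol strand, then move or replace Cy5, and check the dye-free pair by circular dichroism or UV titration.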